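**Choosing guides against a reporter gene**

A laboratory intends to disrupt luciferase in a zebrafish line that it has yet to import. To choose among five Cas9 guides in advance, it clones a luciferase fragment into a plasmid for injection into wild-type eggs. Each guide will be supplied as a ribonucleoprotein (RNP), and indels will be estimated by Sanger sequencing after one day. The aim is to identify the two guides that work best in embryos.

The decisive step is to purify nuclei before extracting DNA. Editing is chiefly a nuclear process, whereas injected plasmid seems to persist largely untouched in the cytoplasm. If a fraction f of amplifiable plasmid is nuclear, a whole-embryo lysate gives:

observed editing = f × nuclear editing

Active guides can therefore fall below detection. Digesting the plasmid in a tube is no remedy, because it predicts activity in embryos poorly.

1. Deliver 10 pg of plasmid to the one-cell cytoplasm. In a second injection, which avoids premature cutting, deliver about 3 fmol of RNP to the yolk. This is double the amount for genomic targets.
2. Dechorionate 20 embryos at 24 hours. From here until digestion, work on ice and centrifuge at 4°C.
3. Give three 1 mL washes in 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6. Homogenize by micropestle in 20 µL of the same solution.
4. Centrifuge for 8 minutes at 10,000 × g, and reserve the cytoplasmic supernatant.
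5. Suspend the pellet in 200 µL of wash solution, underlay with 200 µL of 1 M sucrose in PBS, and centrifuge for 8 minutes at 5,000 × g. Pass the pellet through a second cushion.
6. Make the pellet up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Hold at 55°C for 2–3 hours with occasional mixing, then at 95°C for 10 minutes.
7. Add 3 µL to a 30 µL PCR with backbone primers spanning about 600 bp. Use TIDE, since ICE may overlook rare indels.

The scores are relative, and the dose should be reduced if all guides saturate. Validation is sparse and does not cover other stages or species. A cloned endogenous target with a proven guide provides a check: editing confined to its chromosomal copy suggests cytoplasmic carryover or too little RNP.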